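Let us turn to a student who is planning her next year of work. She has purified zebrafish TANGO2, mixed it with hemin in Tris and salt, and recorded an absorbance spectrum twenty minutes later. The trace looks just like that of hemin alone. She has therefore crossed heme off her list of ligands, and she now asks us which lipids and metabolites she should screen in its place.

Notice that her protein had only twenty minutes with ferric heme and no reductant. In this family, the Soret peak near 412 nm can take over four hours to emerge, so heme stays on her list. Reductant can bring that peak forward and enlarge it, although the evidence is mainly bacterial. Before screening anything else, she should follow matched mixtures, with and without 5 mM fresh dithiothreitol, for six hours in darkness. She should scan hourly, subtract equally aged hemin-only and protein-only controls, and titrate only once she knows when the signal levels off.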